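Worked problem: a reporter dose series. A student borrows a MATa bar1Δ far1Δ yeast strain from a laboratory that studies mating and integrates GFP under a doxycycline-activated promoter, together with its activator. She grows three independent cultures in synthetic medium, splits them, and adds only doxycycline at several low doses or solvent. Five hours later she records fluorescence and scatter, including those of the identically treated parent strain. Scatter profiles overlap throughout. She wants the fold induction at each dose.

Data like these arise when cells transcribe a reporter gene, translate the message and accumulate fluorescent protein. The cytometer measures the total in each cell, so brightness follows promoter activity as long as the treatment leaves general protein accumulation alone.

That condition fails when the mating pathway is activated. Pheromone makes cells shmoo and can raise reporter per cell about three- to fourfold in sensitized strains, even from constitutive promoters and even without FAR1. Because the increase depends on dose and Ste12, it resembles real induction. Such experiments need normalization to side scatter and comparison with constitutive reporters.

Here the cultures received only doxycycline or solvent. Deleting BAR1 makes cells more sensitive to alpha-factor, but none was supplied, and doxycycline acts through its own engineered activator. The overlapping scatter profiles are also consistent with unchanged morphology. The ordinary calculation is therefore appropriate.

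1. Exclude debris and clumps, applying the same gates to all samples.
2. Confirm that the brightest sample lies within the detector's range, and inspect each histogram for a single peak. If there are two, report the responding fraction as well.
3. Take each sample's median fluorescence on a linear scale.
4. Subtract the median of the parent strain at the same dose to obtain F.
5. Calculate F(doxycycline)/F(solvent) separately for each independent culture.
6. Plot these ratios against dose, showing their average and spread.

The denominator deserves the most attention. A tightly controlled promoter may give an uninduced signal barely above autofluorescence, and small errors then produce large swings in the ratio. In that event, the student should present the background-subtracted signals themselves. Otherwise, she can report her ratios directly as fold induction of the reporter.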